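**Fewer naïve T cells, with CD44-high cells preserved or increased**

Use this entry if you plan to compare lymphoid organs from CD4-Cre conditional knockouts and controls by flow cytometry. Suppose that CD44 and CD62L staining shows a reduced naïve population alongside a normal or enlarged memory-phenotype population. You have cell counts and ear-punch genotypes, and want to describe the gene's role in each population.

**Possible cause:** Cells that escaped deletion can fill the CD44-high gate and conceal the loss of mutants, even in young mice with normal CD44-high frequencies. Ear DNA cannot reveal this.

**Action:** At the experimental age, sort naïve, CD62L+CD44+ and CD62L−CD44+ cells from both the CD4 and CD8 lineages. Test each by genomic PCR for floxed and deleted alleles.

**Interpretation:** Read fully deleted subsets normally. For mixed subsets, quantify undeleted cells and subtract them from counts. Where undeleted cells have taken over, report escape and a failure of mutants to persist or compete.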